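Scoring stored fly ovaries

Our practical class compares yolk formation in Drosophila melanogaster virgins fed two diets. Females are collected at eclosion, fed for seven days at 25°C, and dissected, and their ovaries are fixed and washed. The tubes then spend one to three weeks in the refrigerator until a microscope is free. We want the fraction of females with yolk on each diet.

Most people would simply combine the scoring dates and compare diets, which is correct here.

1. Confirm the fixation date. Weeks of cold matter in living, newly eclosed females at 11°C under short days, whose yolk incidence climbs, falls near week three and climbs again. These ovaries were fixed before chilling, so their stages cannot change.
2. Score each female as positive if any chamber has reached stage 8, because visible yolk begins there.
3. Compare diets across replicate vials as usual, since every ovary records the same age.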